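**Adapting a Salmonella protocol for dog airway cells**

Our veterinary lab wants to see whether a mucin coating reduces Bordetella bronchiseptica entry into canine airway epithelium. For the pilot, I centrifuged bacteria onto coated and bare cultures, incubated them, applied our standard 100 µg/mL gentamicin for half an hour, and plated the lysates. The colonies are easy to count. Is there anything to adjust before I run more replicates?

First find the dose that leaves no extracellular survivors. Give your complete inoculum 0.25, 0.5, 1 and 2 mg/mL in cell-free medium for 30 minutes at 37 °C, wash, and plate it all. Use the lowest reproducibly colony-free dose. Expect around 1 mg/mL, ten times yours, though evidence is sparse and isolates may differ. Internal bacteria may total only 0.01% of input, so even 99.9% killing could conceal mucin's effect.

If your strain is cytotoxic, stop centrifuging too. It speeds injury, and injured cells admit gentamicin.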